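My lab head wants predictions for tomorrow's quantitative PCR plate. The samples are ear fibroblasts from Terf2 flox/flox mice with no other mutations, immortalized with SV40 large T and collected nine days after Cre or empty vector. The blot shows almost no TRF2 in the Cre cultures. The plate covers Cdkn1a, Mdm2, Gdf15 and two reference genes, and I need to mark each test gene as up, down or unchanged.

I am marking all three up, with Cdkn1a the safest call. Large T tempts me to write "unchanged," but these cells still have p53, and nine days of uncapped telomeres will probably activate more than large T can restrain. I expect stalled growth as well.

The evidence is too limited for me to promise fold changes, so the comparison with empty vector will supply those. Because Cdkn1a can climb without p53, I will read the three together. I will not attribute anything to inactive p53 until I have seen that plate.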